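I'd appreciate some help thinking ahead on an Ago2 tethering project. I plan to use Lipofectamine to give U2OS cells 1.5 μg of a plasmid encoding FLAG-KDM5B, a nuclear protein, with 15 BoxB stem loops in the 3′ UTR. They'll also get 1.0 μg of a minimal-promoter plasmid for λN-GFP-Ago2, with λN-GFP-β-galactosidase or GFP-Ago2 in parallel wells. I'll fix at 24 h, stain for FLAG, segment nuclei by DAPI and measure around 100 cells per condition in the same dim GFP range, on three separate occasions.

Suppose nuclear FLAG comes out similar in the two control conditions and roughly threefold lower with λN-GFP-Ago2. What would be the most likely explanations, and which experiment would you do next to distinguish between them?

The telling detail is that GFP-Ago2 matches λN-GFP-β-galactosidase. Extra Ago2 could conceivably lower protein production without binding the reporter, but then untethered Ago2, measured in the same dim GFP range, would lower FLAG too. It doesn't, and the β-galactosidase control shows that loading a bulky protein onto the loops isn't enough either. The threefold drop therefore points to silencing by Ago2 recruited to the mRNA.

The likeliest explanations are reduced translation per transcript and loss of transcripts through deadenylation, decapping and decay. Both follow from Ago2 recruiting TNRC6 and CCR4–NOT, and by 24 h you probably have a mixture. Repressed mRNAs may also collect in P-bodies. Slicing is unlikely, because tethering provides no guide pairing.

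I would next do single-molecule FISH against the reporter, with FLAG staining in the same cells and the same GFP gate. Use probes to reporter-specific sequence to avoid endogenous KDM5B, and add a P-body marker such as DDX6 if you have a spare channel. Roughly threefold fewer cytoplasmic transcripts, with unchanged FLAG per transcript, would favour decay. Unchanged transcript numbers with less FLAG would indicate translational repression, and their location would show whether sequestration accompanies it.

Include an early sample, at around 6–8 h, as well as 24 h. Nuclear FLAG accumulates over time, and repression often precedes decay, so the early point gives you the best chance of separating them.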